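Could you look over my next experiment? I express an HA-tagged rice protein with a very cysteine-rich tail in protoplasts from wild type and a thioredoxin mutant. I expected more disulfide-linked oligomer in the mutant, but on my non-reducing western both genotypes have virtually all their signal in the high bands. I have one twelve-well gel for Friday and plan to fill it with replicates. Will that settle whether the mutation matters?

Spend that gel on a reductant series. One disulfide can hold a subunit in an oligomer, so your lanes could conceal extra crosslinking however often you repeat them. Partial reduction should free lightly linked subunits first.

Lyse with N-ethylmaleimide, then pair the genotypes at trial doses of 0, 1, 4, 10 and 30% β-mercaptoethanol, matching protein concentration, timing and heating. Include the high doses, since 4% may leave plenty of oligomer. Compare oligomer/(monomer + dimer + oligomer) where wild type shows both forms, then replicate independently there. This measures resistance to reduction, a proxy for crosslinking.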